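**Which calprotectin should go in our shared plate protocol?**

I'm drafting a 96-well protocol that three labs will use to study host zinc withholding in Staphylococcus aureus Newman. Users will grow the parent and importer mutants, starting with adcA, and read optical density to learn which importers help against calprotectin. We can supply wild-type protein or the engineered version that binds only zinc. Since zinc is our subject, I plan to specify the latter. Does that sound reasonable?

**Best answer**

Each well's optical density reflects growth on the whole mix of metals that the protein leaves available. Wild-type calprotectin also withholds manganese and ferrous iron, so your two stocks create different environments. In Newman, an adcA mutant falls behind its parent with zinc-only protein, yet has no detectable defect with wild-type.

Specify a wild-type dose series with parent, single mutants and a strain lacking both AdcABC and Cnt, which exposes backup roles. Divide each reading by that strain's protein-free reading, then compare mutant with parent. Give any variant its own results sheet.

A working condition is 480 µg/ml protein in 38% tryptic soy broth and 62% buffer (20 mM Tris, pH 7.5, 100 mM NaCl, 3 mM CaCl2, 10 mM β-mercaptoethanol), adding 1 µM each of manganese and zinc.

*Will that work in all three labs?*

You can rely on wild-type protein to address the question you're asking. The disagreement between proteins is known for Newman in that recipe, but isn't established for other doses or media. Write wild-type in as everyone's default.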